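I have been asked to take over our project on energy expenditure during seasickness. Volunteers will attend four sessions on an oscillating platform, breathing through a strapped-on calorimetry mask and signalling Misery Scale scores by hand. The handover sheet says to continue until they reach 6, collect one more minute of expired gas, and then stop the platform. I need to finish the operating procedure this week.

The mask is still strapped on at mild nausea, when vomiting may be under 30 seconds away. Over repeated sessions, perhaps a quarter of people could retch or vomit that quickly, even after steady scores, though the evidence is thin.

Vomit inside a mask can be inhaled, so I will drop the extra minute. At the first score of 4 or higher, signalled immediately, we will stop and unmask. That cutoff is untested, so I also need a quick-release strap and a pilot with observation continuing after the motion ends.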